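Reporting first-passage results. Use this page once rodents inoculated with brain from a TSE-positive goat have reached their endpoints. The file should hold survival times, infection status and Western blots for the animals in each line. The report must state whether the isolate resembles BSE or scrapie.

1. Blot brains individually against line-matched references. BSE sometimes gives scrapie-like 21K, and lines sharing a PrP sequence can differ.
2. Calculate efficiency, since bands alone mislead: multiply the fraction positive by the positives' mean-survival score (1.00 below 200 days; 0.83, 0.67, 0.50, 0.33 per successive hundred; 0.17 thereafter).
3. Flag BSE when one homogenate transmits less efficiently to ovine VRQ than to both ARQ and bovine PrP mice.
4. Exclude BSE only when profile and blots both support scrapie. Evidence is thin, so confirm that your references separate.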